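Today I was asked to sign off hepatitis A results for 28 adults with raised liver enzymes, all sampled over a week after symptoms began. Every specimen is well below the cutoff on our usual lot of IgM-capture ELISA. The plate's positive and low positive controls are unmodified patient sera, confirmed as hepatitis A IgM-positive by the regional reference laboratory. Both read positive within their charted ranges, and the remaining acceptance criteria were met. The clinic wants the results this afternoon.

A plate full of negatives would worry me if its only positive controls were surrogates such as biotinylated IgM, which give color even after the antigen or detection antibody fails. Here the positives are independently confirmed patient sera. Their IgM can generate signal only through the same reagents that the specimens need, and even the low one read where it usually does. The whole chain therefore worked in this run, and I have no reason to repeat it. I'll report all 28 as hepatitis A IgM not detected and send the results this afternoon.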